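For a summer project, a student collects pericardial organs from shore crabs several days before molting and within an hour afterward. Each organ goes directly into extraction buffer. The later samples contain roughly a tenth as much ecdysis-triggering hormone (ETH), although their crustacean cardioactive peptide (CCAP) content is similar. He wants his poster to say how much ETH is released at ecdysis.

What would a quick claim of "90% released" get wrong? It could count missing tissue as secretion. ETH is concentrated on the anterior and posterior bars, which are easily lost around the molt. Dissection alone can imitate about 95% depletion.

Why is steady CCAP no reassurance? CCAP occurs throughout the organ, so most remains when the bars are lost. A recovery control must share ETH's location.

What should he do? He should verify the bars before extraction and compare only complete organs. Until then, his poster should show recovered amounts, acknowledge possible tissue loss, and omit percentages.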